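A procedure that can alter molecules may manufacture what it is meant to detect.

In some RNA sequencing libraries, byproducts containing the primer's own sequence pass for real RNA ends. Possibly the copying enzyme runs to the primer's tip and jumps to another template. A bulky group on that tip suppresses them.

Likewise, PCR of the plant bZIP60 message gives a small peak of spliced size from wholly unspliced template, probably because hairpins disturb copying. Genomic DNA, which is never spliced, reveals how much to subtract. Both impostors arise from legitimate ingredients.

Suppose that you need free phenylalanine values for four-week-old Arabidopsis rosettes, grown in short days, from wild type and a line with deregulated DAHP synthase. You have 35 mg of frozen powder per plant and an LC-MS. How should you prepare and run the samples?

Here too the target has a close relative that handling can change. Arogenate, its precursor, accumulates in such lines and becomes phenylalanine in even mild acid. Separating phases with plain water converts about half, inflating phenylalanine up to sixfold and exaggerating the difference from wild type. Subtracting a wild-type background won't work, because those plants hold little arogenate. Prevent the reaction, as with the primer.

1. Extract for an hour on ice in 400 µL of 2:1 methanol:chloroform, and centrifuge.
2. Per 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10. Vortex and centrifuge.
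3. Freeze-dry the upper phase and resuspend in 100 µL of 80% methanol containing 1 mM NaOH.
4. Separate by zwitterionic HILIC. Arogenate also yields phenylalanine ions inside the spectrometer, so integrate only the peak at the phenylalanine standard's retention time.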